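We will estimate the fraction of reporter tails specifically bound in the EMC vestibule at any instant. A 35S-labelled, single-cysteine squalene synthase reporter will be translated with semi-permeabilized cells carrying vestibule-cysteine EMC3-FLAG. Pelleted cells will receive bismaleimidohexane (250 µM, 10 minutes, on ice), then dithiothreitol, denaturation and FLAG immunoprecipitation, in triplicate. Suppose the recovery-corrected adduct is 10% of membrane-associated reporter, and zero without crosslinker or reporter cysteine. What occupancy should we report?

The controls establish that the adduct requires both the crosslinker and the reporter cysteine, and the recovery correction accounts for losses during immunoprecipitation. Neither converts adduct yield into occupancy, because crosslinking accumulates irreversibly over ten minutes.

If tails exchange during that time, a vestibule holding only 1% of them at any instant could trap successive visitors until 10% were captured. Ice slows exchange, but we cannot assume that it stops. Conversely, most tails could be bound while only 10% crosslink, because the cysteines are poorly oriented or each is capped by a separate bismaleimidohexane molecule. These errors push in opposite directions and neither has been measured, so 10% is not a secure upper or lower bound. Triplicates will establish only its precision.

The negative controls also leave specificity open, since a tail colliding with EMC3 in the same membrane needs the same reagents. We will compare an equally reactive EMC3 cysteine outside the vestibule and a vestibule mutant expected to weaken binding. Under matched conditions, yields can then support relative comparisons of contact. An absolute occupancy would require a known capture efficiency and evidence that capture outpaces exchange, or an independent binding measurement.

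We will therefore report that 10% of membrane-associated reporter crosslinked to the EMC3 vestibule cysteine in ten minutes on ice at 250 µM crosslinker, and that instantaneous occupancy is undetermined.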